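Under an electron microscope, a microtubule covered in wobbly motor proteins can look shaggy. Yet the usual measure of coverage, a diffraction signal from the motors' even spacing, may suggest that few are there. The motors have to be both present and neatly arranged to be counted.

The difficulty is a general one. When an instrument needs something more than the property being sought, it overlooks whatever has the property alone.

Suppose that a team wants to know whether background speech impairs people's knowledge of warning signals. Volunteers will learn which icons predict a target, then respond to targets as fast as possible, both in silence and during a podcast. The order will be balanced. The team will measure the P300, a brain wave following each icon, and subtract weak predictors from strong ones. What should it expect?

This measure, too, may need two things at once. Knowing an icon's meaning is like a motor being attached, and gearing up to respond is like its sitting neatly in line. A listener absorbed in the podcast may know just as much but gear up less often. The team could well see a smaller difference, and wrongly announce that speech disrupts knowledge.

The enlarged P300 probably marks the occasions when a person uses the cue. Because laboratories have had mixed results, the team should check this in both listening conditions. It should compare strong and weak predictors on trials where the same person responded equally fast, to within 5, 10 and 15 milliseconds. It should then compare the quickest and slowest thirds of trials with the strong predictor alone. If the difference disappears in the first comparison and resurfaces in the second, the team should describe it as cue use, and measure knowledge with a forced-choice quiz on the icons.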